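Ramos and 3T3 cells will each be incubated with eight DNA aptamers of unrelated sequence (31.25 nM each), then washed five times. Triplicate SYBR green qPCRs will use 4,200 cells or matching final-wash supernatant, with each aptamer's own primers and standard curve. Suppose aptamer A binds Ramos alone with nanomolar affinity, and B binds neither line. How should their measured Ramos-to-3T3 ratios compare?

I start with both aptamers in solution at 31.25 nM. With nanomolar affinity, A should occupy a substantial share of its Ramos sites. On 3T3, A can only stick nonspecifically or be carried in residual liquid, and the same holds for B on both lines.

The washes discard nearly all the free DNA and some bound A. To erase the contrast, A would have to dissociate almost completely, which is possible for a fast-releasing binder but not my expectation. The final-wash supernatant shows how much free material remains. Some DNA will also stay on membranes or inside damaged cells. Because 3T3 cells are larger, equal cell numbers may give unequal backgrounds, perhaps by a rough factor of two or three, but that should affect both aptamers similarly.

In the PCR, heating releases the retained DNA. Could B's primers copy A and give B a false Ramos preference? If A were a hundred times more abundant, they would need to report about one percent of it to double B's signal. With unrelated sequences and separate primer pairs, that is unlikely. Each standard curve then accounts for its aptamer's amplification efficiency, and any inhibition from cell material should shift both ratios in much the same way.

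I expect A's Ramos-to-3T3 ratio to be well above one, plausibly tenfold or more as a rough estimate, and B's to be near one. B will probably still amplify at a low background level, so its ratio may be noisy, but it should be clearly below A's.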